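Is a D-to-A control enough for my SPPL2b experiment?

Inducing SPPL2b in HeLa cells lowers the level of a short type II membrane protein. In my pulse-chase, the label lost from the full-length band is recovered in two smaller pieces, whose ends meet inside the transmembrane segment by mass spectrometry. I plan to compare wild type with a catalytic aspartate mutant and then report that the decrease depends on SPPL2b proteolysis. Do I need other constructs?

Best answer: Your planned comparison is appropriate.

Aspartate mutants can mislead when cleavage is inferred from a protein's abundance alone, particularly when an intact protein accumulates. The aspartates may help bind and protect an uncut partner, and mutating them then removes protection along with catalysis. That situation calls for an inactive mutant that keeps both aspartates, together with binding measurements.

In your chase, however, the missing protein turns up as two pieces that meet within the membrane. You have observed the cut, and it accounts for the loss. There is no unexplained change in an uncleaved partner, so all that remains is to tie the cut to SPPL2b activity.

1. Prepare cells carrying empty vector, wild type or the aspartate mutant, with the same amount of target construct and the same induction conditions.
2. Confirm that both forms of SPPL2b reach similar levels and the same compartment. A mutant that never meets the substrate would be uninformative.
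3. Run a known substrate in parallel to verify that wild type is active and the mutant is inactive.
4. Repeat the chase with identical time points for all three conditions, collecting both cells and medium so that released material is counted.
5. Quantify precursor and products, allowing for the number of labeled residues in each. Divide the total product signal by the starting precursor signal to obtain the fraction converted.
6. Repeat with independent inductions, and report that fraction over time with its uncertainty. Use the vector condition to estimate cutting by endogenous enzymes.

If wild type speeds conversion and the matched mutant does not, report that the decrease depends on SPPL2b proteolytic activity. The mutant may leave somewhat more precursor than vector does, because inactive proteases can trap real substrates. That would not undermine your conclusion.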